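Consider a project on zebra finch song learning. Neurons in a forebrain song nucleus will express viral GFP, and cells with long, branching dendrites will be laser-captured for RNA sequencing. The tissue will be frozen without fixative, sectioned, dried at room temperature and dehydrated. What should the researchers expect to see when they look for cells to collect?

The prediction follows from how the image is produced.

1. A dendrite is visible only if its reporter is expressed and remains detectable after processing. Perfused tissue confirms expression but doesn't test survival without fixation.
2. In fresh-frozen mouse brain, soluble GFP vanishes after air-drying, ethanol and xylene, probably by escaping through damaged membranes. Blank sections are therefore a real risk to check in finches.
3. Direct fusion to a transmembrane protein can retain the signal. ChR2-YFP and eNpHR3.0-YFP still outline mouse dentate granule cells, including their dendrites.
4. Optimized handling that keeps sections frozen can preserve soluble label in somata, but this project needs branches. A fusion is thus the first thing to try, allowing for its possible effects on transcripts.

Express ChR2-YFP sparsely in pilot birds and confirm expression in one perfused with paraformaldehyde. From an unfixed brain, cut 10–12 µm sections onto glass. Air-dry for five minutes, then use 75%, 95% and 100% ethanol for 30 seconds apiece and xylene for one minute. If dendrites are traceable on those slides, adopt the fusion.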